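When a protease cleaves concentrated blood plasma less completely than dilute plasma, it is tempting to blame excess protein. Yet dialysis abolishes the trend, because small solutes, possibly salts, are holding cleavage back.

Likewise, enzymes that detect a sugar polymer from algae can find nothing in concentrated, desalted culture medium. Other polymers, retained alongside it, possibly inhibit them, and separation by charge restores detection. In both cases, the target's companions weaken its signal.

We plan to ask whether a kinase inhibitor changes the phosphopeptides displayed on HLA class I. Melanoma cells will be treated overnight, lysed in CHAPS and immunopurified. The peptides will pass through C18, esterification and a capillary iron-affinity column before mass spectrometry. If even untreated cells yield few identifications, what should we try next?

Using more cells would also concentrate whatever accompanies the peptides, and could worsen interference. Here ionization is the vulnerable step, and C18, like the algal desalting, can keep the wrong things. Detergents and polymers probably suppress the signal, making displayed peptides seem absent. C18 can also lose hydrophilic peptides.

Try a hydrophilic interaction (HILIC) tip, loading in 90% acetonitrile with 20 mM ammonium formate, pH 3, and eluting with 50% acetonitrile/0.2% acetic acid. Evidence is thin, so compare both cleanups on a split sample. Include 100 U/mL Benzonase and 2 mM MgCl₂ during lysis, since DNA can clog the capillary, and limit esterification to two 15-minute rounds.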